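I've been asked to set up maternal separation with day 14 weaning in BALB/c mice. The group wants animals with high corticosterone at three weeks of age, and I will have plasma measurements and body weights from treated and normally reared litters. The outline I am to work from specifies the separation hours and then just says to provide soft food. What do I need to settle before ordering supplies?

I need to name that food, because it is part of the treatment. In C57BL/6J, recovery gel alone lowers weight and raises day 21 corticosterone, while moistened chow leaves both near control values. BALB/c may differ, so I'll split several separated litters between the two foods at weaning, with humane weight endpoints, and compare them with dam-reared controls.

If gel exceeds both other groups, I'll fix that product and ration and report a diet-dependent rise. If both foods raise corticosterone similarly, I'll use chow. If neither does, I'll rethink the model before scaling up.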